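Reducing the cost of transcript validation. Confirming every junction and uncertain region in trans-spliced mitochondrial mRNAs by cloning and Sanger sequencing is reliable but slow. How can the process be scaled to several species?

Replace routine cloning with RNA-seq for junction support and pooled nanopore sequencing of RT-PCR products for whole transcripts. Keep Sanger for the few cases where they disagree.

For each species, start with about 30 to 50 million stranded 150 bp read pairs from rRNA-depleted, random-primed RNA, since poly(A) selection can bias mitochondrial recovery. Assemble candidate transcripts, map the reads back and score every junction with one script. A reasonable working threshold is ten distinct fragments extending at least 20 bases on both sides. Compare with DNA reads to distinguish editing from genomic variation, and expect some unjoined or partly edited molecules as normal intermediates.

In diplonemids, a short stretch with no genomic match may be a densely edited module end. Before spending bench time on a supposed extra module, extend both neighbours into their genomic flanks, allowing A-to-G and C-to-T changes from DNA to cDNA. Very short matches can arise by chance, so look for precursor reads linking the stretch to both the module and its unprocessed flank.

Next, amplify each mRNA from DNase-treated RNA using primers in its terminal modules, a high-fidelity polymerase and about 20 to 25 cycles after reverse transcription. Pool the products by species, give each pool one native barcode and run them together on a MinION. A dozen or so genes from several species will use only a fraction of a flow cell, as a few hundred reads per amplicon is ample. For just a few dozen products, a commercial nanopore amplicon service is often cheaper and easier.

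Include a control without reverse transcriptase, and confirm unexpected module orders in an independent cDNA preparation, because template switching can mimic trans-splicing. Nanopore reads also miscount long homopolymers, so take U tract lengths from Illumina reads or direct Sanger sequencing, and report a range where slippage leaves doubt.

Terminal primers cannot validate the ends themselves. Where those matter, use circular RT-PCR and add the products to the same pool. If designing primers for each species becomes the bottleneck, switch to long-read sequencing of total cDNA, accepting poorer coverage of rare transcripts.

Run one species already validated by Sanger through the process first. It will calibrate your thresholds and give reviewers a direct comparison.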